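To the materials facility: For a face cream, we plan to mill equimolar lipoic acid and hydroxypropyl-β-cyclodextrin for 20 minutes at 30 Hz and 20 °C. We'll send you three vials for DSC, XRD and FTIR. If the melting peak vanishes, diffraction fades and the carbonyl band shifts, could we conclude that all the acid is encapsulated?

Reply: All three observations could follow from a single change, and tests with a common blind spot repeat each other's errors. In eye scans, polarization can make intact tissue look like a gap in every slice, because every slice uses the same detector.

Here the blind spot is that destroyed acid, like encapsulated acid, no longer behaves as the original crystal. You would overstate the cream's strength.

So that conclusion wouldn't follow. Such milling can remove about 40% of the acid, probably through impact heating and shear, while giving exactly those signs. First sonicate fresh portions in 1:1 methanol and water, filter, and assay by HPLC at 215 nm beside an unmilled mixture. Formulate from measured content, and consider spray-drying if recovery is poor.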